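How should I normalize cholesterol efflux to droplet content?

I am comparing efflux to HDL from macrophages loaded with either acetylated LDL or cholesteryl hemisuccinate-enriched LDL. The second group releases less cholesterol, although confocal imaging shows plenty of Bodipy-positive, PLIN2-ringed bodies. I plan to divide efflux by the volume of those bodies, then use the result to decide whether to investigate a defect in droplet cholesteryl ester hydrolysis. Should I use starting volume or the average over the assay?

Use starting volume, but first establish what it contains. With hemisuccinate loading, PLIN2 can ring lipid that other evidence places in endolysosomes. Most of your denominator might never have reached droplets, making lysosomal trapping look like defective droplet hydrolysis.

1. Load parallel cultures for 24 to 48 hours with your enriched LDL, acetylated LDL as the droplet control, and native LDL as the baseline. Keep serum present, since native LDL can otherwise load cells heavily. Monitor viability because the hemiester is toxic.
2. Stain Bodipy, PLIN2 and LAMP-2 together. This matters most, because you need to know whether the ringed bodies themselves have a lysosomal membrane.
3. Draw intensity profiles through them in single confocal slices. LAMP-2 peaks on both sides of the Bodipy core indicate an endolysosome, regardless of PLIN2. Pick a threshold that keeps control droplets negative.
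4. Call a body a droplet only if it has PLIN2 and lacks a LAMP-2 ring. For each cell, divide each class's summed volume by total Bodipy volume, keeping double-positive and unresolved classes separate. Trapped deposits tend to be larger, but size is only a clue.
5. Confirm independently. Electron microscopy shows a bilayer around dense contents in loaded endolysosomes and a monolayer around droplets. By mass spectrometry, trapped cholesteryl esters should stay rich in linoleate like your input LDL, whereas re-esterified ones favor oleate. A 96-hour chase without loading particles should substantially deplete droplets while trapped lipid persists.
6. Report efflux alongside the starting volume of each pool. If most lipid is endolysosomal, skip the droplet normalization and investigate lysosomal processing first.

The evidence comes from RAW264.7 cells at high doses, with the two proteins stained separately, so the double-positive fraction is unmeasured. Other labs report mixed results, so run these checks in your cells before choosing a mechanism.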